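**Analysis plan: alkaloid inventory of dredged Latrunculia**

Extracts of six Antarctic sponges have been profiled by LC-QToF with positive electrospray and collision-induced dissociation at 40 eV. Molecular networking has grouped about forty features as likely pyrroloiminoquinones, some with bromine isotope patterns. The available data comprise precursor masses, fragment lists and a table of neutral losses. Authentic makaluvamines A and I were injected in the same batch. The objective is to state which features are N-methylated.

No assignment will rest on loss of •CH₃ or CH₄. Both can come from methyl-free members of this family, apparently after the core rearranges, so filtering the neutral-loss table would overcount methylation at any mass tolerance.

1. We will estimate mass bias from the two standards.
2. We will sort features into likely classes, using HCN and CH₃NO losses for unbranched makaluvamines, CO losses from small compounds for damirones, and m/z 249–251 for discorhabdins.
3. The deciding evidence will be a 14.0157 Da increase over the unmethylated class parent in both precursor and core-containing fragments, or a match to an N-methyl reference spectrum. We will allow 77.9105 Da per retained bromine and consider O-methyl, S-methyl and side-chain explanations.
4. Passing features will be listed as putative N-methyl compounds. Those fitting methyl-free structures will be listed as putatively unmethylated, whatever they lose. All others will stay unassigned, probably including many discorhabdins, which have no established N-methyl marker.

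The scheme has not been validated, so we will first verify that it accepts makaluvamine A and rejects makaluvamine I.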